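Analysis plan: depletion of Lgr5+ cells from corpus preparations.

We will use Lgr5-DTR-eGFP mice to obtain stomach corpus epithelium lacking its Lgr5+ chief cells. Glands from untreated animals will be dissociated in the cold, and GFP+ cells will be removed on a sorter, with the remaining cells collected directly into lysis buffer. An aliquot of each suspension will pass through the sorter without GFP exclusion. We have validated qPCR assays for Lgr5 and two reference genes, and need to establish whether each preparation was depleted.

Lgr5 qPCR will be the depletion readout. It can mislead after several days of diphtheria toxin dosing in living mice, when stromal Rspo3 rises and surviving cells apparently make enough Lgr5 to conceal the loss. Such experiments need counts of cells stained for gastric intrinsic factor. Here, cells are removed from a cold suspension and the rest are lysed immediately, leaving neither an injured niche nor time to respond.

For each sample, we will subtract the mean reference gene Ct from the Lgr5 Ct to obtain ΔCt. Subtracting the paired mock-sorted ΔCt gives ΔΔCt, and the relative expression remaining is 2^(−ΔΔCt). We will report one value per mouse and include no-template and no-reverse-transcriptase controls.

A large decrease will be read as successful removal of Lgr5-expressing cells. An unchanged value will be read as poor depletion and will prompt a review of the gates.

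Reports of compensation in living mice are limited and inconsistent, so anyone extending this plan to toxin dosing should first check Lgr5 against stained cell counts.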